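Glance at a dish of rat fat stromal cells covered in the myelin lineage marker O4, and you might announce that you had made myelin-forming cells. You could be wrong, because a single reprogramming factor switches on that marker without completing the conversion.

You could misread cultured retina just as quickly. More staining for a neuronal protein suggests more axons, but after a loss of blood supply, migrating glial cells contribute some of it. Put cells in new circumstances, and a familiar badge gains new wearers.

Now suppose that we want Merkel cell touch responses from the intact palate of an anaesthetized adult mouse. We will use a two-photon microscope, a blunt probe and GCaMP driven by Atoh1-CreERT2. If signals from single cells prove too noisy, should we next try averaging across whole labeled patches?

Averaging assumes that everything wearing the badge is alike, yet this badge was vetted in skin. Our patches are like that stained retinal area: they may contain a second population. We could obtain a beautifully smooth trace from the wrong cells.

In peeled oral epithelium, limited evidence says that Atoh1-CreERT2 can label mostly non-Merkel cells, and these respond to compression. A new microscope won't alter the labeling, although responses in the living animal may differ. So try VGLUT3-Cre next. Stain the palate for GFP and keratin 8, and check that nearly all labeled cells have both. Then keep measuring individual epithelial cell bodies, avoiding the sensory fibres that this driver can also label.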